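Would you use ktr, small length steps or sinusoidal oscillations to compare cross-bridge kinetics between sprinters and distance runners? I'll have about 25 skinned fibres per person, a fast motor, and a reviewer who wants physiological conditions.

I'd use sinusoidal oscillations at 37°C. They give apparent rates of both recruitment and detachment, and are gentle enough for warm fibres. Repeated ktr manoeuvres near body temperature preferentially damage fast fibres, which would bias your comparison.

1. Fix the ends with glutaraldehyde to strengthen them, and clip on the fixed regions. Set sarcomere length to about 2.6 µm, with pH 7.0 at working temperature, 5 mM MgATP, 1 mM free magnesium, about 5 mM phosphate, 1 mM dithiothreitol, an ATP-regenerating system and ionic strength of 180 to 200 mM.
2. Activate once at 15°C, relax, reset sarcomere length and warm in relaxing solution.
3. Run every fibre at 37°C and pCa 4.5, using amplitudes of 0.05% of fibre length from 3 to 200 Hz. Handled this way, types I and IIA should both tolerate about three minutes of activation with few losses. Pilot this first, especially for sprinters' IIX fibres. If losses are high, check fixation before dropping to 25°C.
4. Reject fibres losing more than 10% of their force, and determine myosin isoform in all, including failures.
5. Compare within fibre type, with person as a random effect, or you will mostly rediscover that sprinters have more fast fibres.

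Small steps of 0.2 to 0.5% give similar information faster, though with noisier fits. Choose ktr at 15°C if comparison with published work matters most.

Distance runners may yield only a handful of IIA fibres out of 25, so type as you go and reserve a bundle for topping up.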